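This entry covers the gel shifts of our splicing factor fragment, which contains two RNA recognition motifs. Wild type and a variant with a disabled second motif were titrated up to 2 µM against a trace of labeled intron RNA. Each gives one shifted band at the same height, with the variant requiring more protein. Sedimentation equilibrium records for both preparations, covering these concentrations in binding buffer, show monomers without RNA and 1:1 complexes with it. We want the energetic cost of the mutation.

Use the ordinary Kd comparison.

1. Accept both bands as 1:1. Disabling a domain in a self-associating protein can produce larger, slower complexes, which need sizing across concentrations before their Kd is interpreted. Here, the sedimentation records already exclude that, so no further sizing is needed.
2. Fit each titration to fraction bound = [P]/(Kd + [P]). Total protein approximates free protein, [P], because the probe is scarce.
3. Report ΔΔG = RT ln[Kd(variant)/Kd(wild type)], with R the gas constant and T in kelvin, because both constants describe the same kind of complex.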